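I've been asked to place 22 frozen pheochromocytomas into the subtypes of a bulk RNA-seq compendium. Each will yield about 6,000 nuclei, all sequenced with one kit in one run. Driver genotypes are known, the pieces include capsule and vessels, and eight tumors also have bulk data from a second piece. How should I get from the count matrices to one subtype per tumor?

Batch differences among the new tumors would be the usual concern, but one kit and one run leave little room for them.

What gives me pause is that I'd be rebuilding a whole from whichever parts survive isolation. Parts are recovered unequally and carry unequal amounts of signal, and two pieces of one specimen needn't match. Adding up everything recovered can therefore produce a mixture that the original never had.

My parts are neoplastic, vascular, stromal and immune nuclei. If the normal ones weigh too heavily, a tumor could drift toward reference samples rich in similar cells, and I'd report their subtype as its own. That is probably why pooled profiles sometimes miss their bulk partners, though the cause is unproven and other labs' results are mixed.

So my primary profiles will use neoplastic nuclei only, even though the compendium is whole tissue. I'll identify them by markers and inferred copy-number changes, exclude the diploid sustentacular cells along with other normal cells, and sum raw counts per tumor. I'll also record the neoplastic fraction and make all-nuclei profiles for comparison. Each set gets quantile-normalized to the reference, corrected for platform with genotype taken into account, and projected into the fixed embedding. The eight bulk pairs should show which construction works better here. Unless they say otherwise, disagreements go to the neoplastic-only call.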